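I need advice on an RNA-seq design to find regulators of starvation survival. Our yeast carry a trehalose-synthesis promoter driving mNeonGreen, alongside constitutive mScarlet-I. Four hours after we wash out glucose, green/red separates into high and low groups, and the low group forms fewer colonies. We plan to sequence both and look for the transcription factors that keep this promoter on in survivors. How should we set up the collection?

First establish that your gates separate promoter states. Glucose removal drives a subset of yeast to low internal pH, which dims mNeonGreen but largely spares mScarlet-I, however alike their tabulated pKa values look. Acidic cells also regrow poorly. Both observations could therefore occur without any difference at your promoter, and sequencing could still yield a convincing list of unrelated regulators.

Build a strain with that promoter driving mScarlet-I, with neither of the old cassettes, and validate it with a known stimulus. Measure red height / forward-scatter height in unbudded single cells. Starve constitutive controls alongside it to see whether green splits, and confirm that red tracks scatter and stays unimodal after division.

Include pHluorin2 in the new strain. At about four and eight hours, fit two Gaussian components to its violet-excited / blue-excited emission ratio, where the lower component is acidic, and compare red/scatter between them.

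If expression differences remain, sort on red/scatter, within one pH group where possible, because the groups also differ in growth. If they vanish, redirect the sequencing toward why some cells acidify.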